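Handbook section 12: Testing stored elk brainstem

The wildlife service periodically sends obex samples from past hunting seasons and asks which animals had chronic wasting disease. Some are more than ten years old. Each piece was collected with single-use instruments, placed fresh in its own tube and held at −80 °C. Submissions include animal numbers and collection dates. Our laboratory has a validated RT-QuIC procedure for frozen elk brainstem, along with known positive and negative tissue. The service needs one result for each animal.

Use the routine procedure for these submissions. Archived brain needs special handling when it has been fixed and embedded in paraffin. A microtome can then transfer seeds between blocks, and concentrated dewaxed homogenate may give signal in uninfected animals. Those blocks require new blades for both defacing and sampling, followed by calls at a single dilution established with many matched negatives. These elk samples were tubed fresh and frozen, with no embedding or sectioning, so our existing validation applies.

1. Match each tube to its paperwork and check that it is intact, because every result must be traceable to one animal.
2. Remove a portion with a disposable scalpel under the usual containment, changing gloves and work surface covers between animals. Ordinary precautions against cross-contamination still apply.
3. Prepare a 10% weight-to-volume homogenate and label it 10⁻¹, so that later dilutions refer to tissue.
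4. Dilute to the working level in the routine procedure. Do not load extra to compensate for age, since freezing preserves seeding activity well and concentrated frozen brain inhibits amplification.
5. Load the standard replicates alongside frozen positive and negative elk controls. The positives show that the substrate responds, and the negatives reveal contamination or spontaneous conversion.
6. Run the established temperature, shaking and reader settings, because the threshold is valid only under those conditions.
7. If the controls pass, score each animal by the existing threshold and replicate rule. Repeat equivocal samples as usual, since an isolated well is insufficient evidence of infection.
8. Report the result with the tissue type and dilution, so that the service can compare it with other seasons.

No additional titration or enlarged negative panel is needed before releasing these results.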